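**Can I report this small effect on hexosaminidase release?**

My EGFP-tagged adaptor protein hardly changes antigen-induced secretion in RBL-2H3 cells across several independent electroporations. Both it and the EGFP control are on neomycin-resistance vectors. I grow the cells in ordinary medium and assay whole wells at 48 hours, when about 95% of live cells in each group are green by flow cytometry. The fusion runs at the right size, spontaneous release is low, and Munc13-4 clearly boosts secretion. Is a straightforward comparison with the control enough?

**Best answer**

Yes, go ahead with that comparison.

A weak whole-well result can mislead when many cells lack the construct, because their normal secretion dilutes the change. With only half transfected, you would lose about half the effect. In that case, 0.6 mg/ml G418 during the 24-to-48-hour interval can enrich electroporated RBL-2H3 cells to nearly 90% positive in time for the assay.

Your cultures are already about 95% positive when you measure them. Negative cells can therefore hide only around a twentieth of the effect. Adding G418 would introduce drug exposure with almost nothing to gain, and your positive control already shows that enhancement is detectable.

For each well, divide the activity in the supernatant by the total in supernatant and lysate. Average the technical replicates, then compare adaptor and control using independent electroporations as your replicates, paired by day if you ran them together. Show spontaneous release too. Report the difference and its confidence interval, and conclude that overexpressing this tagged protein had little effect under your conditions.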